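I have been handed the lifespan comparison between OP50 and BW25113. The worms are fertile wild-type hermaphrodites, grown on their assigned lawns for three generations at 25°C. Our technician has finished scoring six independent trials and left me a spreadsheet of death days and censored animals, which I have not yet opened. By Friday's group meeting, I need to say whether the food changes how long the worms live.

My habit would be a logrank test, but that works best when the mortality ratio stays constant with age. These foods should differ mostly before about day 10 of adulthood, with the curves meeting or crossing afterward. Late deaths could then hide a mean lifespan gain of around 15%.

Before opening the file, I will write down the generalized Wilcoxon test as primary. It weights each death time by pooled survival, so early deaths count more:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`

I will show `rho = 0` beside it and keep my choice whichever p-value is smaller. For effect size, I need the difference in Kaplan-Meier means with its confidence interval, plus the age at 75% mortality. A large logrank p-value cannot tell me that the difference is small.

I should also plot daily mortality, −ln(1 − deaths/number at risk), averaged across trials on a log axis. If an early gap closes with age and recurs across trials, I will call it a difference in early mortality. It would not establish slower aging.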